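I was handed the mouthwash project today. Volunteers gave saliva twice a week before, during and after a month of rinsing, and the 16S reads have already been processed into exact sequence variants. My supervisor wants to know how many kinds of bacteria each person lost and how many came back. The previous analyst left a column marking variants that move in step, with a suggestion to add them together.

My tally depends on what I count as one organism, so that column comes first. Could I just sum pairs with a steady ratio and patternless residuals? No, because two species in one patch of biofilm could vanish and return in proportion, and I would record one loss for two. Splitting every pair with an autocorrelated ratio is no safer. Strains carrying both sequences in different doses could recover at different speeds.

So the column only gives me candidates. I'll classify each sequence against an oral database, align each pair, and BLAST both members against whole genomes of their taxa and near relatives. One reference 16S per species would hide the copies I need to see.

Exact hits at different loci of one genome, plus tight tracking, mean I count one. Good hits to different taxa, with cross-matches far beyond the usual 1% or so between copies, mean I count two. Close pairs never found together stay open, since assemblies often collapse copies, and I'll calculate losses both ways.

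I don't know how often this errs, so I'll check each merge against the genome's copy ratio and look for either variant thriving alone.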